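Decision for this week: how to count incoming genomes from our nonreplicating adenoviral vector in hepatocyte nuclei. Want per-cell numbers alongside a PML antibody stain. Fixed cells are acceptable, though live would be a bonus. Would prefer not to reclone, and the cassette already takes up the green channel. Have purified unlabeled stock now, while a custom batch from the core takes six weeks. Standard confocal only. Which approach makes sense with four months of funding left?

I'd use the existing stock and immunostain protein VII alongside PML. This core protein stays on incoming genomes, giving nuclear dots countable by standard confocal without recloning. The first job is securing a validated antibody, possibly from an adenovirus lab.

I'd pilot roughly 10, 100 and 1,000 particles per cell, bind cold for 30 minutes, wash, warm, and fix at 2, 4 and 8 hours. Protein VII goes in far red and PML in red, with whole-nucleus stacks at 0.3 µm steps. Dots should scale with dose and be absent from uninfected and unwarmed nuclei. I'd sum both nuclei in binucleate hepatocytes and treat counts as estimates, since neighboring dots merge.

The alternatives each have a place:

- DNA FISH also uses my current stock and is better if the antibody fails or I need later times, when protein VII may be lost. I'd stain PML and postfix before denaturing.
- Click-labeled vector reveals the DNA directly, but costs six weeks plus checks of infectivity and labeled fraction. EdC barely labels viral DNA in HEK293 or HER911 producer cells, so I'd request 5-vinyl-2′-deoxyuridine (VdU), 50 µM from 4 hours after infection until harvest. I'd detect it with the intercalating acridine orange tetrazine AO-6MT, since ordinary tetrazine dyes can miss it. That overlaps my green reporter, so I'd fix before expression builds and include unlabeled vector controls.
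- Red-tagged TAF-I beta binds protein VII and allows live imaging with unmodified vector, provided I can express it in these cells.

I'll reserve a provisional core slot now and commit only if the pilot hasn't worked by week three and VdU labels viral replication compartments on coverslips of the core's producer line. That leaves about two months to use the batch.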